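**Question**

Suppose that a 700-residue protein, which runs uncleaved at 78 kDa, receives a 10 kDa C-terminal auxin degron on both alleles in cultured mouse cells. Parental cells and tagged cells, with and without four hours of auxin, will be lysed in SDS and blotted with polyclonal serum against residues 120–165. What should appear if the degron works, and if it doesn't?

**Model answer**

An engineered form is being measured with a reagent developed for the natural one, which matters if the change disturbs the recognition site. An extra galactose on certain fish sugar chains, for instance, defeats the enzyme used to detect terminal galactose. Similarly, serum against a C-terminal tail can go blind when that end is tagged, possibly through loss of the free carboxyl group.

Here, however, the immunogen is internal, over 500 residues from the junction. That stretch is chemically unchanged, and is exposed by denaturation, so the blot can be read normally.

Expect 78 kDa in parental cells and about 88 kDa in untreated tagged cells. With auxin, the 88 kDa band should fade if the degron works, and persist if it doesn't.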